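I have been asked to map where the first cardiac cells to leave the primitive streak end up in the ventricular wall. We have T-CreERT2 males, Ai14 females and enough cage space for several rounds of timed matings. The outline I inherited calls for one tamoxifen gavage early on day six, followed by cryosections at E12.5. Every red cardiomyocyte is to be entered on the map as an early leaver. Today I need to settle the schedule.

T is weaker when ventricular progenitors leave than when atrial progenitors follow, hours later. Tamoxifen acts for at least a day, so I should expect roughly threefold better coverage of the later cohort, probably because it makes more Cre. Dosing a day before T starts would give sparse label without proven selectivity. I will instead dose successive litters later, extending past E7 plus 7 hours, and divide red myocardial area by total myocardial area for each chamber. Comparing within hearts, whichever chambers lose label first came from the earliest leavers.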